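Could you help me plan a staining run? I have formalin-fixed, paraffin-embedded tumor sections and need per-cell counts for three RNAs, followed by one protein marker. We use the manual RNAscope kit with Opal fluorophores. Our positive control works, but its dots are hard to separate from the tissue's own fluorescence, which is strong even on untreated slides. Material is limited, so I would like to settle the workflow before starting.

Most people would first try bleaching the tissue during pretreatment. Avoid that, because alkaline peroxide applied before the probes bind reduces staining, probably by degrading their targets, and you would undercount. Bleaching after detection puts the fluorophores at risk.

Schedule it between AMP3 and your first HRP reagent, when the assembled amplifiers can tolerate it and still produce countable spots.

Carry out your usual pretreatment, peroxide block included, then hybridization and all three amplifications. Rinse in PBS. Cover the slides, lying flat in a clear dish, with newly prepared 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS, and light them on a white lightbox for 30 minutes. Clear away the bleach with plenty of sterile deionized water and then wash buffer. Apply HRP, Opal and blocker channel by channel, then add your antibody, counterstain and mount.

This timing has little quantitative backing, so rehearse on adjacent expendable sections with PPIB and dapB, with and without bleaching. Under matched imaging, look for lower background, preserved PPIB counts and blank dapB. Should counts decline, bleach more briefly at the same stage.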